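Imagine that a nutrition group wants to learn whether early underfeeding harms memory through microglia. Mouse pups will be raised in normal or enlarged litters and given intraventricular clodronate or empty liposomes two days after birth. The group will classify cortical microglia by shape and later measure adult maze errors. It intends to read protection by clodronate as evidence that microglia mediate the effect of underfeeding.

1. What does that reading assume? It assumes that the vehicle and procedure contribute nothing. In rats this young, however, empty liposomes make amoeboid microglia proportionally scarcer a day later.

2. Does that happen in these mice? That is unsettled, so compare the percentage of unbranched cells 24 hours after saline or empty liposomes. Even a difference would not prove an effect on memory.

3. What should the group change? It should add saline and uninjected mice at both litter sizes, test the interaction, and accept that the rearing condition suffices only if uninjected mice also make extra errors.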